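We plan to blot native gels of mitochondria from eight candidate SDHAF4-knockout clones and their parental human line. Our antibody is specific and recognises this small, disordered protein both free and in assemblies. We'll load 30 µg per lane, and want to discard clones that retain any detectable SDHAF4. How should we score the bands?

A native band can conceal several species with the same mobility, which causes trouble when you infer who binds whom. SDHAF4 near 100 kDa, for instance, may be a self-oligomer lying beside SDHA–SDHAF2, with its real SDHA complexes near 150 kDa. Reports vary, so anyone naming those bands should check them with purified components and complexes.

You, however, are asking only whether any SDHAF4 remains. Overlap may well occur in your lanes, but an oligomer disqualifies a clone just as surely as a complex does, so migration standards couldn't change your decision.

Simply score each whole lane as positive or negative, with the usual loading control and a clearly positive parental lane, and discard every clone with SDHAF4 signal at any height.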